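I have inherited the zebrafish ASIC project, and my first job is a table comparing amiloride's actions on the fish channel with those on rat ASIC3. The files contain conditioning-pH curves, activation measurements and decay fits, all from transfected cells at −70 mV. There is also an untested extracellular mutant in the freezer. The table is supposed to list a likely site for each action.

I am tempted to write "extracellular" beside every gating effect. But on ASIC3, positive voltage weakens amiloride block and almost erases the steady-state desensitization shift while sparing the other gating changes. I cannot assume the fish channel matches, so every row needs its own test.

I will measure block, midpoint, decay and activation with and without drug at −70 and +50 mV in matched solutions. Effects that fade will suggest a site within the membrane field. I will characterize the mutant without drug first, since broken gating can masquerade as lost binding.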